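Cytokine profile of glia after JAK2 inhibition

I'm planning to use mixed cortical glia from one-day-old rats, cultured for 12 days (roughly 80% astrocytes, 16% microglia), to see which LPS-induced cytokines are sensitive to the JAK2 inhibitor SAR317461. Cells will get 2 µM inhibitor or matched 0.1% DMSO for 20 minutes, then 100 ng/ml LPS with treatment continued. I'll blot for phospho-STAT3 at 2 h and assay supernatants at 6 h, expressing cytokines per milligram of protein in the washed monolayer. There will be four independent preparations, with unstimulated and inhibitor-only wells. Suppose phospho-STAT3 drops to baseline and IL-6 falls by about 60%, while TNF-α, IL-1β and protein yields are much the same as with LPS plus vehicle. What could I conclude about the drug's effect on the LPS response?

The protein you normalise to comes mostly from astrocytes, whereas much of the cytokine response to LPS comes from the microglial minority. In principle, the drug could kill or detach microglia and lower cytokine output with little change in total protein. But a loss large enough to cut IL-6 by 60% should also pull down TNF-α and IL-1β, which are largely microglial products in these cultures, and both hold steady. With protein yields also unchanged, neither cell loss nor the normalisation is a credible explanation for the fall.

You could therefore conclude that SAR317461 selectively dampens part of the LPS response. At 2 µM it abolishes the LPS-induced rise in STAT3 phosphorylation at 2 h and reduces IL-6 release by about 60% at 6 h, while sparing TNF-α and IL-1β. The phospho-STAT3 result shows that the drug was active in the cells, so the unchanged cytokines are informative: their output over this period doesn't need that JAK–STAT3 activation.

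This fits how the pathways are arranged. LPS acts through TLR4, NF-κB and MAP kinases to induce all three cytokines directly, without requiring JAK2. STAT3 phosphorylation follows largely as a second step, when released cytokines, including IL-6 itself, act back on the glia. Blocking that step would remove an amplifying input to IL-6 production while leaving the initial response intact, and the remaining 40% is consistent with direct TLR4-driven production. That is a likely mechanism, although one inhibitor at one concentration doesn't separate JAK2 from related kinases or prove that STAT3 is the mediator.

Provided the effect is consistent across your four preparations, you can report that early LPS-induced IL-6 release in mixed glia is substantially sensitive to this JAK2 inhibitor, while TNF-α and IL-1β release at 6 h is not.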